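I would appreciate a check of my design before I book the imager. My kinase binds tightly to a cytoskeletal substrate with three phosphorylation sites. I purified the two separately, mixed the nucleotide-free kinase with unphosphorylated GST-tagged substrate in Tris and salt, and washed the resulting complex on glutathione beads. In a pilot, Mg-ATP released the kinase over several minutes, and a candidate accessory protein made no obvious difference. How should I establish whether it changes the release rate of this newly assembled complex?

The standard assay is to wash the beads and add ATP with or without the candidate, and its weakness is that washing can remove ADP from a kinase stalled after catalysis. ATP then avoids a slow exchange step, which can conceal regulation. Your complex, however, was built from empty kinase and unphosphorylated substrate and first meets ATP in the assay. It had no product ADP to lose, so go ahead with your design.

Divide one batch of beads among buffer, ATP, accessory protein, and ATP plus accessory protein, keeping magnesium and temperature identical. Take a starting sample and enough early samples to resolve the decline. Express retained kinase relative to substrate on the beads, setting the starting value to one.

Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the fraction that resists release. Compare both parameters across independent preparations. If they match within reasonably narrow confidence intervals, conclude that the accessory protein has no detectable effect on this complex under your conditions.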